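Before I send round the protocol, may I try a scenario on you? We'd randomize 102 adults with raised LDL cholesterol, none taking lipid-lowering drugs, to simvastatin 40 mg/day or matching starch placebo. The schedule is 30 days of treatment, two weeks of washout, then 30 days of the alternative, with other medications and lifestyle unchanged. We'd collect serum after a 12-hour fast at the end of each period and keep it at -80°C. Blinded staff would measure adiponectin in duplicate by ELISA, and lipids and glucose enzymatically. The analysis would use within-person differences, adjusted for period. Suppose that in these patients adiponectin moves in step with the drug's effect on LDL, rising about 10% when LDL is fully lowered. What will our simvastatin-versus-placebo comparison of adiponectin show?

The two-week washout catches my eye first, because any effect lingering into the placebo period would shrink the difference. But you sample at the end of each period, so people who take simvastatin first will have been off it for 44 days by their placebo sample. The drug clears within a day or so, and LDL returns to baseline over a few weeks. If adiponectin tracks LDL, it will have returned too. Is 30 days long enough for the rise? Yes, LDL lowering is essentially complete by about four weeks.

So I'd expect adiponectin to be about 10% higher on simvastatin than on placebo, alongside an LDL reduction of roughly 35–40%. Pairing removes the large differences between people, and your period adjustment handles shared drift. Assuming within-person variation of roughly 15–20%, 102 completers would give a standard error of about 2–3%, and a 95% confidence interval of roughly 5–15%. You should very likely detect the rise, and I'd send the schedule round as it is.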